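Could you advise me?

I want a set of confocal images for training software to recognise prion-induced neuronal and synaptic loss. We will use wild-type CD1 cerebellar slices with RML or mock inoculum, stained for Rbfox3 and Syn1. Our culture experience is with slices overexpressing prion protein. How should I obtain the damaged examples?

You are moving from a fast system to a slower one, and your sense of when to look may travel with you. A response that is merely late then passes for no response. People meet this with morpholinos, which alter RNA splicing within days in cell monolayers but can take weeks in retinal organoids, possibly owing to slow penetration.

If you used your familiar six weeks, or even twelve, your "damaged" images would show essentially intact tissue. The software would fail or learn irrelevant differences.

Expect wild-type slices to behave much like the mice they came from. Prion load flattens at roughly day 77, so it is no signal to harvest, because detectable neuronal and synaptic loss waits until about day 140. The onset is only coarsely mapped, but good slices live to day 168. Collect on days 140 and 168, favouring the latter, and image three granule-layer fields per slice. Label a batch as damaged only after confirming that its stained area is below that of equally old mocks.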